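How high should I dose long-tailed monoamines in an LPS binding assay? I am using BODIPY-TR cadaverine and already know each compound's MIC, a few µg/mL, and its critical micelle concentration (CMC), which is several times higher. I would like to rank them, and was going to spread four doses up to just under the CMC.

Anchor the series to the MIC, using one eighth, one quarter, one half and one times its value. Displacement can already be substantial at a quarter, whereas from roughly double the MIC the signal may drop and understate binding. Staying under the CMC is no guarantee, probably because the compound forms mixed micelles with LPS that quench freed probe. Controls without LPS would miss that.

Support for these limits is narrow, so run one compound to four times its MIC with LPS. Rank at matched molar concentrations where the curves still climb.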